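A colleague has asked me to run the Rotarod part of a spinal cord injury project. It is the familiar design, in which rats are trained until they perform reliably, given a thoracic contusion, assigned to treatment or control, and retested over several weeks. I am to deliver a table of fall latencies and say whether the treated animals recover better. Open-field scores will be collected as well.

Before timing anything, I need a way to tell "can't" from "won't". Perhaps a third to a half of trained rats will make no effort after injury. Giving them zeros would blur any treatment difference, while removing all zeros would hide real paralysis.

I will therefore fix the definition now and give it its own column. Since the forelimbs are spared, trying means taking hold with the forepaws and working to stay on. I will judge that blind, on camera, before noting the time.

Trying and failing at once earns 0 s. Not trying earns a rest, a health and grip check, and two more chances, after which I log a refusal with no latency. Only attempts enter the session average, including those that scored zero.

Reluctance could itself signal impairment, so I will show refusals per group and week and reanalyse with them counted as zeros. The definition rests on reasoning alone, so I want a second blinded rater. Until a pilot shows that most rats participate, the open field should be the main outcome.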